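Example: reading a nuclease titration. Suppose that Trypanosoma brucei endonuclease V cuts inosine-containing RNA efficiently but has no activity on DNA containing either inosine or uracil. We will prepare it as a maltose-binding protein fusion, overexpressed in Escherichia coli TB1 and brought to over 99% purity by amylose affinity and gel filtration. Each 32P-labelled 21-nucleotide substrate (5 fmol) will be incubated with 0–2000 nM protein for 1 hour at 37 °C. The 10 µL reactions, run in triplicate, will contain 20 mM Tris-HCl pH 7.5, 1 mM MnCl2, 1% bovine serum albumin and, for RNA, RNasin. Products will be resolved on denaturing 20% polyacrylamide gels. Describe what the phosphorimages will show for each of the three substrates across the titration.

A phosphorimage reports the lengths of labelled strands, whichever enzyme cut them. If the trypanosome protein ignores DNA, a DNA product would have to come from something else in the tube.

The main candidate is E. coli endonuclease V, which cuts inosine-containing DNA and, more weakly, uracil-containing DNA. Substrate is only 0.5 nM, so 99% purity alone does not exclude it: roughly 0.05 nM, or 25 parts per million at the top dose, might give a visible band. However, the host enzyme is scarce beside an overexpressed fusion, has no particular affinity for amylose and, at about 25 kDa, separates from the much larger fusion on gel filtration. A rough starting ratio of one per thousand, followed by ten-thousandfold depletion across both steps, leaves it well below that level. Host uracil glycosylase faces the same separation and cannot itself break the strand.

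Ribonuclease in the abundant albumin could also degrade the RNA, but RNasin inhibits the likely RNase A type, and any such damage would appear in the zero-protein lane too.

The inosine RNA should therefore show an intact 21-nucleotide band without enzyme, progressively replaced by one main shorter product as protein increases, approaching complete cleavage at the higher concentrations. For an end label, that product will correspond to cutting at the second phosphodiester bond 3′ to the inosine. Both the inosine DNA and the uracil DNA should remain full length through 2000 nM, resembling their zero-protein lanes.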